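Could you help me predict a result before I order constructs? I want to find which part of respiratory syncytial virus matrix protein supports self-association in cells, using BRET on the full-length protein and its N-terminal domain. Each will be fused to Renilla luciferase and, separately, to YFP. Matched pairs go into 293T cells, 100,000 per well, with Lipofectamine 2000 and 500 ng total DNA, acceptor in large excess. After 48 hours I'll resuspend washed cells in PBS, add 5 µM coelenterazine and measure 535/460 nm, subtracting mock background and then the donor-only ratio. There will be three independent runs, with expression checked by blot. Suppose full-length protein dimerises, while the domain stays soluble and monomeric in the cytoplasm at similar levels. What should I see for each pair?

Let's start with distance. Luciferase transfers energy to YFP efficiently only within several nanometres, and hardly at all beyond about ten. Matrix protein is small, so a dimer should bring the tags within range. With acceptor in large excess, most donor fusions that dimerise will have a YFP partner, which helps our signal.

Now, could that excess make a monomer look associated through random encounters? For freely dissolved proteins, we need acceptor concentrations approaching the millimolar range to get substantial transfer that way. Transient expression gives us roughly micromolar to a few tens of micromolar, so we expect around one percent transfer or less. Crowding on membranes or in aggregates would change that, but our domain is soluble and cytoplasmic.

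Could the tags themselves stick together? YFP dimerises weakly, at roughly 100 µM, but that pairs acceptor with acceptor. We need luciferase to bind YFP, and these two have no appreciable affinity. Neither route should rival a true dimer.

We should also ask whether the full-length dimer could hold its tags too far apart or at a poor angle. That can reduce the signal, so we cannot predict its exact size, but flexible linkers on a protein this small make complete silence unlikely.

So we should see clearly positive net BRET for the full-length pair, perhaps from several hundredths to a few tenths as a rough estimate. The N-terminal pair should give essentially the donor-only ratio, leaving net BRET at or just above zero. Its raw 535/460 ratio will still be positive because luciferase emission extends into the YFP channel, and our subtraction removes that. With similar expression on the blots, we would conclude that the N-terminal domain alone is insufficient for self-association, although it may still contribute to the interface in the intact protein. We can order the constructs as planned.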